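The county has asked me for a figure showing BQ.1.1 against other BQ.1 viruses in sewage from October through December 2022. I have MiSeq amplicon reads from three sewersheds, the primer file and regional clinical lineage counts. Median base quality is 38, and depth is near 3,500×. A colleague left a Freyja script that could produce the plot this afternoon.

A quick plot could credit the child with the parent's share, or the reverse, and show minor lineages that were never there. The script uses one barcode per lineage, whereas real BQ.1 genomes carried additional mutations, some shared across branches. More reads cannot repair those references, and bootstrapping just refits them.

I'll use WEPP to estimate individual haplotypes first. It needs my reads, primers, the reference genome and a complete, lineage-labeled mutation-annotated tree spanning that autumn, ancestors included. It places reads, picks well-supported nodes and their neighbors, and minimizes depth-weighted absolute error in allele frequencies. Haplotypes under 0.5% get merged into their nearest candidate before further rounds of searching and refitting.

Afterward I'll add up two nonoverlapping groups, remembering aliased descendants. If indistinguishable haplotypes fall on both sides, I must report a combined share.

The approach has had only modest testing, so I'll simulate known mixtures of real genomes. Mixing lineage roots would hide the very error I care about. I'll also check the clinical trend, allowing roughly a week's lag.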